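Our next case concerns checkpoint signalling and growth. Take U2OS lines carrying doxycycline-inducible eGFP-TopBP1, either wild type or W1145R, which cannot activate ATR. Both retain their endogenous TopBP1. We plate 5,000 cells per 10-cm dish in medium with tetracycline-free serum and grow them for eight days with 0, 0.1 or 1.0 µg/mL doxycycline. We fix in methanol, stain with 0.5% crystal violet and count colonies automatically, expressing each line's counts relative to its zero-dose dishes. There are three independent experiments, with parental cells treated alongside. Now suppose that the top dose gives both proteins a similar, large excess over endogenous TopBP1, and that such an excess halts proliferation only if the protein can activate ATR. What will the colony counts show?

A colony requires repeated division, so cells halted soon after induction will drop out of the count even if they remain alive and attached. Eight days allows uninhibited U2OS cells to form colonies of roughly tens to a few hundred cells.

One concern is that leaky expression could inhibit the zero-dose dishes and shrink the apparent effect. To erase the contrast, however, leakage would have to approach the growth-arresting level. That is unlikely in tetracycline-free serum, especially in lines that have been expanded successfully without doxycycline. A modest effect on baseline plating efficiency is absorbed by normalising each line to itself.

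Doxycycline could also slow growth directly, but its effect at 1.0 µg/mL is usually small, and the parental dishes measure it. Finally, enlarged arrested cells still take up crystal violet and might be counted. Single cells and small clusters are much smaller than eight-day colonies, though, so an ordinary size threshold should exclude them.

At 1.0 µg/mL, the wild-type line should therefore form far fewer colonies than its zero-dose control, with any survivors probably being poor expressers. Under the stated assumption, W1145R cells will keep forming colonies, with counts near their own baseline, as will parental cells. At 0.1 µg/mL, the wild-type reduction could be anywhere from slight to nearly complete, depending on how much protein that dose induces. With expression matched at the top dose, the contrast indicates that growth suppression by excess TopBP1 requires its ability to activate ATR.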